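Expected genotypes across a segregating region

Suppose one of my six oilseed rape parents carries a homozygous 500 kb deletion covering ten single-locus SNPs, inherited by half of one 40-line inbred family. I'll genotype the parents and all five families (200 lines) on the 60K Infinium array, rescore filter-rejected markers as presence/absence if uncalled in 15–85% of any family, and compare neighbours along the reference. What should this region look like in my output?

A line homozygous for the deletion gives these probes nothing to bind, so all ten should fail together. In oilseed rape, a surviving homoeologue can supply signal and disguise a deletion, but that should matter little for SNPs that really are single-locus. Poor DNA also causes no-calls, but those would be scattered across the genome.

The detail to check is your initial filter, since you only rescore rejected markers. Twenty deleted lines make 50% of their family but only 10% of all 200. A 5% missing-data limit would send the markers for rescoring, a 10% limit is borderline, and a 20% limit would leave them as ordinary SNPs with gaps. Applying your family rule to every marker removes that dependence.

Once rescored, the region should appear as ten consecutive presence/absence markers spanning up to 500 kb, absent in the carrier parent and the same 20 or so lines, comfortably inside your 15–85% window. They should be present in the remaining siblings, the other five parents and the other four families. Flanking SNPs should call normally, with deleted lines mostly carrying that parent's alleles, and each breakpoint will lie between the outermost absent marker and its called neighbour.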